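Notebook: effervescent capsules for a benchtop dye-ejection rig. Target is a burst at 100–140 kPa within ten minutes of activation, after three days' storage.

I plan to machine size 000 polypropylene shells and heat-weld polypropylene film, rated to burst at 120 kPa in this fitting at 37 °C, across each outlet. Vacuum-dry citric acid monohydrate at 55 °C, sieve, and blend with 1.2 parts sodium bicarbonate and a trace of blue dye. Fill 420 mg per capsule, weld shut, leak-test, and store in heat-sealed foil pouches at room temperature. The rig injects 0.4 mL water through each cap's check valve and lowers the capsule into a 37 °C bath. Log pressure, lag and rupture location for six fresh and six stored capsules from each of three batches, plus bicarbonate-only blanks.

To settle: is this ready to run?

The powder's longest wait is three days sealed in its shell, so we should first ask whether it meets any water there. Citric acid monohydrate brings its own, which could start a reaction that makes more water and spends the charge early. However, vacuum drying at 55 °C should remove that crystal water before blending, and the bicarbonate is spared the oven. Polypropylene holds almost no moisture to donate, and sealed foil excludes room humidity. Welding heat is brief and local, so it should decompose very little bicarbonate.

Next the water arrives. Taking the proportions by mass, we have roughly 190 mg of acid and 230 mg of bicarbonate, or about 1.0 and 2.7 millimoles, close to the required one-to-three ratio. That could yield roughly 70 mL of carbon dioxide at atmospheric pressure. A nominal size 000 shell holds about 1.4 mL, leaving roughly 0.75 mL after powder and water. Even allowing for dissolved gas, we need only a few percent of the reaction to reach bursting pressure, so incomplete dissolution and reaction cooling are unlikely to delay us beyond ten minutes.

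Could the injection alone burst the film? Squeezing the trapped air from roughly 1.15 to 0.75 mL adds about 55 kPa, with a little more on warming. That is below the rating, and if thicker machined walls make the rise larger, the bicarbonate-only blanks will show it. Rising pressure should seat the check valve, and the leak test covers faulty welds.

Finally, the film may be loaded before it has fully warmed, and cooler polypropylene is somewhat stronger. Thin film warms very quickly once immersed, though, and its rating applies to this fitting at bath temperature. We have no minimum lag to meet, and the pressure, lag and rupture records would expose an abnormal burst.

I am fairly confident that the risks of storage loss and off-target bursting are low. We should run it as planned.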